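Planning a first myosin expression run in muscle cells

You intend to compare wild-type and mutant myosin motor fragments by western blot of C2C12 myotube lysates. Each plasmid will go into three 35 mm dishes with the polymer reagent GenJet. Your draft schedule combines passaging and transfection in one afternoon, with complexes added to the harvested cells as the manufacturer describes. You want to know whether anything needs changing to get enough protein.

Separate the passaging from the transfection. Exposing C2C12 cells to this reagent in suspension can impair differentiation despite the manufacturer's advice. Affected dishes contain many rounded cells and only a few small myotubes, which express weakly.

The differentiation problem has been identified by appearance only. Whether the polymer or the replating is responsible is not known, and raising the cell number by two-thirds does not cure it. Transfecting an attached layer gives much more expression. Treat each dish as follows.

1. Let healthy myoblasts reach about 95% confluence.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM. Stand the mixture at room temperature for 15 minutes.
3. Remove the culture medium and put another 200 µL of serum-free DMEM on the cells. Do not skip this addition, because expression is lower without it, probably from incomplete coverage.
4. Add the complexes, bringing the total to about 400 µL, and incubate at 37 °C for 20 minutes. Twice the dose or time offers no clear benefit.
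5. Add 2 mL warm growth medium and return the dish to the incubator for 3.5 hours.
6. Rinse with DPBS. Feed with DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew this medium every day and lyse on day 7.

If your schedule truly requires suspension, first run it alongside attached transfection and cells replated without complexes, and score fusion and expression on day 7. Poor fusion in both replated groups, with good fusion in the attached group, points to handling. Failure only in the transfected suspension group points to the complexes, so try a lower dose.

Without such a constraint, seed all six dishes ahead of time and transfect both plasmids into attached, nearly confluent cells.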